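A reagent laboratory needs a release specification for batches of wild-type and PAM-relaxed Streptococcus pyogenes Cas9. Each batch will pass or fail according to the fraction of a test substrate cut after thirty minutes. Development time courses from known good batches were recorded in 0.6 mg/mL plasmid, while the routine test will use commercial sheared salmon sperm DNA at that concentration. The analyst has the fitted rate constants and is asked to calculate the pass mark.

Measure both yield and rate across doses of the salmon DNA before calculating any threshold. The need follows from what a thirty-minute reading contains.

Let fractions A_fast and A_slow of the substrate be cut in two first-order phases, with the remainder staying intact over the observation period. Adding the contributions gives

Y(t) = A_fast(1 − exp(−k_fast·t)) + A_slow(1 − exp(−k_slow·t)).

Once a phase is complete, its exponential vanishes and it contributes only its amplitude. Thus Y can never exceed A_fast + A_slow, however large the rates. A pass mark calculated from plasmid curves assumes that the amplitudes and rates both survive the change of competitor.

That assumption is unsafe. At the proposed dose of sheared genomic DNA, expect wild-type to retain a broadly similar fast rate but level off near a fifth of the substrate. Expect relaxed variants to give no detectable product. Good wild-type batches would fail, and good relaxed batches would look identical to dead ones.

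The specification should therefore be built in this order.

1. Establish each reference batch's active fraction from an equimolar reaction with substrate.
2. Titrate each competitor independently at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, mixing it with substrate before adding ribonucleoprotein.
3. Collect points from seconds to two hours and fit the equation with free amplitudes, without endpoint normalization. Use one phase if two are not resolved.
4. Record flat traces as detection limits, and select a salmon DNA dose at which every enzyme gives clearly measurable product.
5. Confirm the behavior with a second guide and a gel shift using inactive enzyme, where reduced occupancy supports trapping.
6. Evaluate Y at thirty minutes for the selected dose, and set each enzyme's pass mark from the spread among good batches.

Why sheared DNA inhibits so strongly remains unknown, and the magnitudes may not carry over to other preparations. Repeat the titration whenever the DNA source changes.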